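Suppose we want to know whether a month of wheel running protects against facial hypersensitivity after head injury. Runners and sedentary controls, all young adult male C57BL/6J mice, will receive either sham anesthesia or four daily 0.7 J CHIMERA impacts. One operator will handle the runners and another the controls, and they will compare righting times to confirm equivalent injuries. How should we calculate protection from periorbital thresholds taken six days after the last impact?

Define each group's deficit as its sham mean threshold minus its impacted mean. The fraction protected is P = 1 − (runner deficit/sedentary deficit).

Each deficit also depends on where the piston lands. In ordinarily housed mice, bregma impacts produce roughly 0.8 g, while impacts about 5 mm forward produce little change.

Now assume, for illustration, that running does nothing, and that the runners' operator strikes forward while the other strikes bregma. Then P ≈ 1 − 0/0.8 = 1, which looks like complete protection. If both strike forward, the denominator is near zero and P is meaningless. Comparing righting times exposes neither error, because both sites add close to a minute.

P therefore measures protection only when placement is shared and the controls develop allodynia. Have both operators fix heads by external landmarks, aim at bregma and verify contact by inking the piston. Split each group between operators, match isoflurane exposure, and test thresholds blind. Calculate P, with a confidence interval, once the impacted sedentary mice are clearly below their shams.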